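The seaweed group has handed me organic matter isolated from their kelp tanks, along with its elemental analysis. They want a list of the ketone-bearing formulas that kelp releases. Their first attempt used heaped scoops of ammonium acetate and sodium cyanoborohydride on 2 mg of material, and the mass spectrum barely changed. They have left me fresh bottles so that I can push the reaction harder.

Those scoops may be the trouble, since overdosed organic matter can look just like underdosed material. Whether kelp exudate behaves this way needs checking. My reference will be 10 ammonium and 2 hydride equivalents per oxygen, with oxygen millimoles equal to milligrams × oxygen fraction ÷ 16. I'll include a fifth of that, five times that and reagent-free blanks, acidifying in the hood against hydrogen cyanide. The winning dose must maximize both extracted nitrogen and nitrogen-containing signal. To push harder afterward, I'll stir for a week instead of two days and accept losing more carbon.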